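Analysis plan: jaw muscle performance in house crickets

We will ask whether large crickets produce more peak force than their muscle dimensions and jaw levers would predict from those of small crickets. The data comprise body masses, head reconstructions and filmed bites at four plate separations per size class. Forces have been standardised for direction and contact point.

Before comparing exponents, we will estimate each class's optimal opening by fitting an anatomical force-angle model with nonlinear least squares. Small crickets gape wider but could be closer to their optimum, in which case a common curve could distort the exponent and mimic a difference in muscle performance.

Because such shifts are documented in only one ant species, we will regress optimum on mass without presuming a direction, pooling only if justified. Each force will be divided by the fraction of peak predicted for its angle and size. Those corrected values will supply the exponent for comparison with anatomy.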